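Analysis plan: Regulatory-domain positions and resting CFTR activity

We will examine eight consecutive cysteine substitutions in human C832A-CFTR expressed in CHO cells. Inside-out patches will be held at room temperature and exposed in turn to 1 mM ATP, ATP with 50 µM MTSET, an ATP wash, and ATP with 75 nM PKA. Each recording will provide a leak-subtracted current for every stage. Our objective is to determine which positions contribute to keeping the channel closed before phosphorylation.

Each response will combine any effect at the introduced cysteine with stimulation of C832A itself, roughly two- to threefold irrespective of PKA. Persistent tripling alone will therefore not count as evidence.

We will compute F = I(after MTSET)/I(ATP alone) and declare positions responsive only when F significantly exceeds that of identically handled C832A. We anticipate roughly ten- to twentyfold at such positions. Because laboratories report inconsistent background effects, we will establish ours first. MTSES will be excluded from screening, since 50 µM can inhibit the parent profoundly and irreversibly.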